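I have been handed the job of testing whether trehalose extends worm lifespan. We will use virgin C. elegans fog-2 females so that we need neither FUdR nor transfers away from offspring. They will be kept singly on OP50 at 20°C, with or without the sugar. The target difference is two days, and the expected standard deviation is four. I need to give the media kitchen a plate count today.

Most people would calculate the deaths needed and add a tenth, reasoning that animals without embryos have little to go wrong. The calculation is fine: 16 × (4 / 2)² = 64 deaths per arm, for 80% power at two-sided 5% significance.

The allowance is what I must change. Virgin fog-2 females can lose over half their number to vulval rupture, whereas drying on the wall is rare. Retained oocytes might be responsible, though that is untested. A day of mating would nearly remove rupture, but I would then lose about half to internal hatching.

I will assume 40–45% retention and order for 64 / 0.40 = 160 animals per arm. Experience is mixed across labs, and the sugar could change the rate, so I will pilot both diets through the last death to catch late ruptures.

I will define rupture as intestine protruding through the vulva and log each loss by day and cause. Lifespan among the retained worms will be conditional on escaping rupture, so I will also count ruptures as deaths and see whether any benefit remains.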